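Warm an anaesthetised zebrafish embryo, see its hspb11 heat shock reporter stay dim, and you might decide that mild heat doesn't induce it. You would be wrong. Without the anaesthetic, it brightens. The reporter probably responds to muscle activity provoked by warmth, and you prevented that activity by keeping the embryo still.

Now take nematodes lacking the timing gene lin-42, which make adult skin ridges too early. Cross in certain fluorescent markers to see the skin cells, and the defect nearly vanishes, possibly because the extra DNA copies soak up a necessary factor. In both cases, something introduced to help us look changes what there is to see.

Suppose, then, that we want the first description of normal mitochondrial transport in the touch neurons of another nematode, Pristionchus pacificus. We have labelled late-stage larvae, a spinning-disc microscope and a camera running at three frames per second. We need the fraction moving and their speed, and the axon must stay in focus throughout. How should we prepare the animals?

Whatever holds these worms still will be acting on them throughout the measurement, and may set the very baseline we want. A paralytic would stand where the anaesthetic and the marker stood, with transport as the process at risk. We could end up publishing pharmacology as natural history.

You might predict less movement, since both my examples involved suppression. But they share only a pattern, and cannot give us a direction. In C. elegans touch neurons, 3 mM levamisole roughly doubles the fraction of mitochondria moving, while slowing travel away from the cell body by about a quarter.

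For Pristionchus, that is grounds for suspicion. Take the baseline under a microfluidic membrane without drug. Before adopting a paralytic, add drug-only and drug-plus-membrane groups, starting with fifteen animals each and matching stage and device pressure. Examine fraction and speed separately. If the combined group departs from baseline as the drug-only group does, blame the drug and keep to the membrane.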